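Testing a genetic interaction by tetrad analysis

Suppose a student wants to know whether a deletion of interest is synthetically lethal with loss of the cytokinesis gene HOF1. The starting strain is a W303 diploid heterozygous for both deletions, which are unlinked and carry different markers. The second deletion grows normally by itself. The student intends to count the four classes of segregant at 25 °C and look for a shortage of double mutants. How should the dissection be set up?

A missing double mutant is informative only under conditions that support both single mutants. The customary YPD plate is unsuitable here, because W303 hof1Δ spores can all die on it at 25 °C. Double mutants could then be absent whether or not the genes interact. For reasons that remain unknown, most hof1Δ spores grow on synthetic glucose medium at the same temperature.

Dissect directly onto synthetic medium with 2% glucose and all required supplements. Incubate at 25 °C for up to a week, avoiding 30 °C and above, where hof1Δ spores fail even on this medium. Genotype the survivors, and use the 2:2 segregation of each marker to infer the genotypes of dead spores where possible. Each class should make up about a quarter of the spores dissected.

Examine the hof1Δ single mutants first. Most should form colonies, though smaller than wild type, and these should be maintained on synthetic medium at 25 °C. Conclude that the deletions are synthetically lethal under these conditions only if both single mutants are recovered and the doubles consistently fail.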